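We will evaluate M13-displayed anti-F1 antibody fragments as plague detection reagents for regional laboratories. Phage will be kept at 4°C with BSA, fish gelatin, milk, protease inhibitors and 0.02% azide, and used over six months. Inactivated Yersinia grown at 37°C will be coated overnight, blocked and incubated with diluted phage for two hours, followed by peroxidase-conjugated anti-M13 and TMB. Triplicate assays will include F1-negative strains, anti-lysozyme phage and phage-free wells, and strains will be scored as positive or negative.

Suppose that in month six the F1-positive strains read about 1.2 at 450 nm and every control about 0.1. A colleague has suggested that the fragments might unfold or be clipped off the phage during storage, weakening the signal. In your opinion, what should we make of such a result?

The detail that matters is that anti-M13 detects the phage coat, while retention in the well depends on the displayed fragment. A phage whose fragment had unfolded or been clipped off would wash away, so storage damage would pull the F1-positive wells towards background. To change a positive or negative score, it would have to remove most of the signal.

That has not happened in the result described. A reading of 1.2 against 0.1 is about twelve times background, so ample binding activity remains at month six. Nor is the signal explained by aged phage becoming sticky, because the same preparation leaves F1-negative strains at baseline. The anti-lysozyme phage and phage-free wells likewise exclude appreciable binding by the phage coat or conjugate. Survival is unsurprising at 4°C with carrier proteins, protease inhibitors and azide to prevent microbial growth.

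Your colleague could be right that some fragments have been lost, since an assay with phage in excess can hide a partial decline. That would matter if you claimed unchanged potency or used absorbance to quantify F1 across months, but you are scoring strains as positive or negative, and the separation is wide.

The F1-positive strains should be scored positive and the F1-negative strains negative. The reagent still detects F1 specifically after six months under these storage conditions, at the dilution tested.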